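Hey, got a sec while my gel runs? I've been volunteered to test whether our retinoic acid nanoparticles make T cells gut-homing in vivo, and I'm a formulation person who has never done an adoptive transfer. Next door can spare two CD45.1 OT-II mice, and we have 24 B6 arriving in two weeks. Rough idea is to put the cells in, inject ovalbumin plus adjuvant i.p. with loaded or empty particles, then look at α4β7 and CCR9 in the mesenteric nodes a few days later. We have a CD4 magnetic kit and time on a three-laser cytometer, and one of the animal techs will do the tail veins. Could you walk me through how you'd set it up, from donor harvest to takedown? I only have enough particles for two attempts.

I'd use one donor and 12 sex-matched recipients per attempt: four loaded, four empty, two with free retinoic acid and two without antigen. Check donor sex now, because females can reject male cells.

On day -1, mash spleen and lymph nodes through a 70 µm strainer and enrich for CD4, expecting roughly 5 to 10 million cells. Check the Vα2/Vβ5 fraction, label with 5 µM CellTrace Violet for 20 minutes at 37°C, quench with serum and wash into PBS. Transfer 50,000 to 100,000 OT-II cells in 100 µL each, noting any bad injections. Even this many can inflate day 3 α4β7 in mesenteric nodes, which could mask your particles' effect, but the bias should fade by day 5.

On day 0, give 100 µg ovalbumin and 50 µg poly(I:C) i.p. with the particles, assuming your animal protocol covers these.

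On day 3, take mesenteric nodes, spleen and inguinal nodes separately. Mesenteric nodes induce gut homing naturally, so your effect may be clearest elsewhere. Stain for viability, CD4, CD45.1, CD44, α4β7 and CCR9, with fluorescence-minus-one controls for the last two. Aim for 1,000 donor events in immunized mice and compare expression at matched divisions.

Rehearse the panel on a spare B6 first, and protect the particles from light. Use attempt two to confirm on day 5, adding small intestine if you want to show that the cells actually arrive. If empty particles gave near-maximal α4β7, instead repeat day 3 with loaded and empty groups at both your original dose and 5,000 cells, acquiring the whole mesenteric sample.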